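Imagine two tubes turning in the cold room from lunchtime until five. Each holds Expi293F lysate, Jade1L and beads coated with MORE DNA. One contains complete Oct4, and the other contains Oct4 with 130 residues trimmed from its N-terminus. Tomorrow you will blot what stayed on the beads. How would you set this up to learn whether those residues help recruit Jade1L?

Remember that a protein must survive the afternoon to bind anything. The trimmed Oct4 appears to degrade in that lysate, so it could look like a poor recruiter, and your lunchtime input would give no warning. MG-132 appears to prevent this. Before the beads go in, put 20 µg/mL into every lysate and the buffers, alongside your normal cocktail. Treat a third tube, with Jade1L but no Oct4, identically. Then divide bound Jade1L by input, subtract the third tube's ratio, and compare the constructs at similar Oct4 recovery, below saturation.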